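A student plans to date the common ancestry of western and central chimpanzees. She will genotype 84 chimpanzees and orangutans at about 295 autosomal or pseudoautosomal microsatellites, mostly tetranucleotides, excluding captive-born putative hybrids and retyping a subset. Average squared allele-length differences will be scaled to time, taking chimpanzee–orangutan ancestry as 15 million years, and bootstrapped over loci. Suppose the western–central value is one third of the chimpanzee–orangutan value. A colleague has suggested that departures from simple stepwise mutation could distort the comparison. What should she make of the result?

Microsatellites mutate mainly by gaining or losing repeats. If length follows an unrestricted random walk, the average squared difference between two alleles grows in proportion to the time since their common ancestor. On that assumption, her ratio gives 5 million years.

Whether the colleague's concern matters depends on the kind of departure. Occasional multistep mutations change the slope, which cancels in the ratio if the lineages mutate alike. Limits on length do not cancel. Long alleles tend to contract and short ones mutate slowly, so squared differences eventually level off.

Is 15 million years long enough for that? It is roughly 700,000 generations. At a rough rate of one mutation per 1,000 to 10,000 generations, unrestricted lineages would typically end up about 12 to 37 repeats apart. That matches or exceeds the whole length range of many tetranucleotide loci. The orangutan distance should therefore be strongly compressed, while the much younger chimpanzee distance is less affected. This inflates the ratio and the date.

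She should not report 5 million years as the age of western–central ancestry, which is probably several times younger. Retyping and excluding hybrids cannot remove this bias, and bootstrapping will only put an interval around the wrong value. The markers remain useful for describing population structure, but for a date she should use DNA sequence divergence, which stays nearly linear over this span.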